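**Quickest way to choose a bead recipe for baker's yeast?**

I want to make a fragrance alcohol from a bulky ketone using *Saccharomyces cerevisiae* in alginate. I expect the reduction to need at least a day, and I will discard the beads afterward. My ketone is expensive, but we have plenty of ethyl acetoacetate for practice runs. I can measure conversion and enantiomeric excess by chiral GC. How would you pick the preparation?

**Accepted answer**

Most people would make calcium beads, confirm that they reduce the cheap substrate, and move on. That can miss a better catalyst, because an easy ketone may finish at the same level in beads that perform quite differently on a hard one.

With *Candida parapsilosis* WY12, fresh zinc-gelled beads beat calcium by about 10–30 percentage points on a small group of slow piperazine ketones, yet barely differ on easy ketones. That advantage hasn't been established for your yeast or substrate, so spend a little of the real ketone finding out.

Make one slurry. Gel half in your normal calcium bath and half in chilled 2% w/v zinc chloride, curing for 12 hours and washing three times in 50 mM Tris, pH 7.5. Set up three reactions per bead type with identical cell mass and pH. Read conversion at 2, 4, 8 and 24 hours, plus ee at the end.

Save the ethyl acetoacetate in case neither converts. Beads that fail on it need remaking, and if both reduce it, you need another catalyst. Otherwise, choose zinc when its lead exceeds the replicate spread at equal ee, and calcium when zinc ties or loses.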